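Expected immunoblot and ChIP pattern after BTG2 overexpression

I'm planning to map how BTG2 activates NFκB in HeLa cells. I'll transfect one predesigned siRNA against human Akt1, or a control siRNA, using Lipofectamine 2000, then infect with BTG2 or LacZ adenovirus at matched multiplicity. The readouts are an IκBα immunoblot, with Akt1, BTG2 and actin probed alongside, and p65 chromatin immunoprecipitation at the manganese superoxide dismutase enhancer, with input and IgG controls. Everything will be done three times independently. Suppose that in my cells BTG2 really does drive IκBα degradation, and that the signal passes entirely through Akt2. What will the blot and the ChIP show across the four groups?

Let's draw the pathway as BTG2 to Akt2 to IκBα loss to p65 binding. The blot reports how much IκBα remains, and the ChIP reports p65 occupancy at the enhancer. Akt1 is outside that chain, so removing it should leave both responses intact.

Could our siRNA also remove Akt2? The genes are related, but efficient cleavage needs a near-perfect match across about 19 bases, and predesigned siRNAs are normally selected to avoid paralogues. It would have to deplete Akt2 enough to limit signalling, which is unlikely without such a match. An Akt1 blot would not reveal this, but a sequence alignment and an Akt2-specific blot are easy checks. We have no particular reason to predict cross-silencing.

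Could something else create or hide the signal? Adenovirus and lipid transfection can stimulate NFκB, but our matched controls share those exposures, so they would have to nearly saturate the pathway to conceal BTG2's effect. NFκB also drives IκBα resynthesis, which may make the band's decline modest at some harvest times. Both effects should apply similarly with either siRNA.

So, with control siRNA and LacZ, we expect a strong IκBα band and basal p65 enrichment. With control siRNA and BTG2, IκBα falls and p65 enrichment rises. With Akt1 siRNA and LacZ, Akt1 is depleted, but IκBα and p65 remain near baseline. With Akt1 siRNA and BTG2, Akt1 is depleted, yet IκBα falls and p65 enrichment rises about as much as with control siRNA. BTG2 should be similarly elevated in both BTG2 groups, actin should be even, and IgG recovery should stay low. That pattern would show that the response survives Akt1 knockdown, while demonstrating Akt2's role would require knocking down Akt2 itself.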